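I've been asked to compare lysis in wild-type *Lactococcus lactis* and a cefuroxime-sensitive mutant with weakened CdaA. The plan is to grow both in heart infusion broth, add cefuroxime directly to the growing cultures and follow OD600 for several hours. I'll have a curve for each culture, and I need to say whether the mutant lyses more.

A hasty lysis result can make this kind of mutant look too sturdy. That happens in water shocks, where earlier growth with NaCl protects even washed cells. For that assay I would grow both strains in unsalted glucose-yeast extract broth.

My cells, though, stay in their broth, and the antibiotic is what lyses them. Cefuroxime-induced lysis shows in heart infusion, so I have no reason to change media. I'll use heart infusion as planned, include an untreated culture of each strain, and compare the falls in OD600.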